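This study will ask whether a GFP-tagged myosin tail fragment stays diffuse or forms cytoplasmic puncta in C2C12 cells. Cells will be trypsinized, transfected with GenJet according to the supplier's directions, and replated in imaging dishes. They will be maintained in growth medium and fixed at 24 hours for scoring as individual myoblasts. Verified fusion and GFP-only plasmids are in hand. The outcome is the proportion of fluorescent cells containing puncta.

The usual approach is to transfect in suspension, and its flaw is that C2C12 cells treated this way later form few myotubes. Studies requiring fusion should instead transfect an attached monolayer at about 95% confluence and induce differentiation some 3.5 hours later. Here the cells are fixed as myoblasts at 24 hours, so that flaw has no bearing on the outcome. We will use the supplier's procedure.

Both plasmids will be transfected in parallel on independent days, with matched cell numbers, DNA and reagent. We will confirm reattachment and usable fluorescence in the first run. Untransfected cells will set the threshold for GFP positivity.

Five random fields per dish will be captured with identical settings. A scorer unaware of the plasmid will classify every attached, positive cell using a definition of puncta fixed beforehand. For each dish, we will divide positive cells with puncta by all positive cells. We will report the mean paired difference between plasmids and its confidence interval, treating each day as one replicate. Conclusions will apply to undifferentiated myoblasts.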